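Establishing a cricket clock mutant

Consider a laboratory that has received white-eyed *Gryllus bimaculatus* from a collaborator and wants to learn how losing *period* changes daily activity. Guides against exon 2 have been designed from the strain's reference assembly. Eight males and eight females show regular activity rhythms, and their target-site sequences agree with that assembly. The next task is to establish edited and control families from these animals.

None of these observations shows that a founder has two intact copies. The assembly describes other individuals, normal behavior cannot exclude a recessive allele, and sequencing reports only what amplifies. The strain can harbor a deletion spanning exon 2 and much of *period*. Carriers read as wild type, while homozygotes give no target product and behave like knockouts. The allele is documented in only one colony, so each laboratory must check its own.

The essential test is quantitative or digital PCR of exon 2 against a single-copy autosomal locus in every virgin founder. Intact animals give ratios near 1, and carriers give about 0.5. Validate the assay locally, using known carriers where available.

Also amplify exons 1 to 3 beside an unlinked control. Treat repeated loss of exons 2 and 3 alone as a possible genotype, and confirm it by mapping and transcript sequencing.

Pair cleared founders individually, and verify offspring dosage and rhythms before merging families. Because an edit opposite the deletion appears homozygous, finished mutants must also show two copies and descend from two edit carriers.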